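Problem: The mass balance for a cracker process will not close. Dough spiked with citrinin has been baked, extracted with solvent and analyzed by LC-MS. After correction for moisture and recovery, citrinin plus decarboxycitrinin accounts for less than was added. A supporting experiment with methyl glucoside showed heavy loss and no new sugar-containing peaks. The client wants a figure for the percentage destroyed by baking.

Digest real starch heated with citrinin before calling the shortfall destruction. Methyl glucoside can use up citrinin without producing visible conjugates, and solvent extraction leaves polymer-bound material behind, so neither result excludes binding.

Make a reference by heating 200 µg citrinin dried onto 100 mg starch (140 °C, 60 minutes) and treating it with heat-stable α-amylase in water (95 °C, 30 minutes). Locate m/z 369.154, the glucose conjugate after loss of H₂O and CO₂, checking it against each ingredient heated separately. A search for the intact ester will probably come up empty. Develop triple-quadrupole transitions from this reference, since food signals are faint.

Next, incubate 1 g of cracker in 4 mL acetate buffer (50 mM, pH 4.9) with 200 µL amylase under the same digestion conditions. Follow with 1 mg amyloglucosidase overnight at 55 °C, clean up with acetonitrile, and measure.

Give the client separate entries for free, decarboxylated, bound and unexplained material. The bound estimate rests on thin evidence and probably runs low, and the conjugates' toxicity is untested.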